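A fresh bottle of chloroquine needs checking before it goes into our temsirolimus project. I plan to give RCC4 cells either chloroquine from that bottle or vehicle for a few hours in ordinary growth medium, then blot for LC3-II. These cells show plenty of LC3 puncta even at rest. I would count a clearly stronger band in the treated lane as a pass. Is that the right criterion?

The only drug going onto these cells is chloroquine, a lysosome inhibitor. That decides the matter for me.

RCC4 cells and LC3 do bring a warning to mind. In this line, 40 µM temsirolimus lowers LC3-II at 9–16 hours while inhibiting mTOR, so insisting on a stronger band can reject active drug. If I were qualifying the project's temsirolimus, I would establish the direction with a trusted batch and check phospho-S6 against total S6.

Here, though, I am blocking the breakdown of LC3-II while the cells go on making it. Chloroquine alone raises LC3 even in renal carcinoma lines with high baselines, and that holds whichever explanation of the temsirolimus effect is right. Loss of phospho-S6 has no place in this test, as I am not testing an mTOR inhibitor.

The blot is also a sensible readout for cells that already have many puncta. I'll load equal protein, compare the treated lane with vehicle, and pass the bottle if LC3-II clearly rises.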